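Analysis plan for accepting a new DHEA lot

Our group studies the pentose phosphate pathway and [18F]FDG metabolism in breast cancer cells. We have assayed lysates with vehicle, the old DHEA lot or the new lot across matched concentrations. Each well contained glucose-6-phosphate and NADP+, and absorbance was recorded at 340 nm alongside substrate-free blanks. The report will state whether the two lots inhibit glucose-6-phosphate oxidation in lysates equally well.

The substrate assayed, glucose-6-phosphate, is also the one the report concerns, so the usual analysis applies. Trouble arises when such inhibition is extended to cellular FDG metabolism, where DHEA can raise oxidised products that G6PD knockdown lowers. That effect varies among laboratories and needs checking locally in any tracer experiment. This comparison requires neither fluorinated substrate nor knockdowns.

We will fit initial slopes, subtract blanks and calculate percentage inhibition as 100 × (1 − treated rate / vehicle rate). We will then compare the lots' concentration-response curves, reading lower rates as stronger inhibition.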